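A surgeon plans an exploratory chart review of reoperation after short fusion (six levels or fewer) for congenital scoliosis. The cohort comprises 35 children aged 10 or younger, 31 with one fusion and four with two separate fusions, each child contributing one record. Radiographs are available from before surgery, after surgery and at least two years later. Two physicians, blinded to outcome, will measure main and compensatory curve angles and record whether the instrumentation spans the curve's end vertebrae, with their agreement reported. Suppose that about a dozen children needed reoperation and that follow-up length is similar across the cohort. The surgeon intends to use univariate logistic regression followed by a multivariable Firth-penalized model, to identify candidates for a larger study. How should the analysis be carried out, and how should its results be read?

Logistic regression estimates how the odds of reoperation change with a predictor, and its precision depends largely on the number of events. Firth's penalty reduces small-sample bias and gives finite estimates even when a predictor separates the outcomes perfectly, but a dozen events still support only about two predictors. Similar follow-up makes a yes-or-no outcome reasonable.

The surgeon should first report agreement, using intraclass correlations for angles and kappa for end-vertebra coverage. Each candidate should then be examined alone, with angles kept continuous and Firth estimation used wherever cells are sparse. The multivariable model should contain about two clinically justified predictors measured before any reoperation, with odds ratios and profile penalized-likelihood intervals reported.

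Might the four children with two fusions distort the results? Each contributes one record, so nobody is counted twice. To drive an association, they would need to be unusual in both the predictor and the outcome, and nothing given suggests that. They should stay in, with a consistent rule for which curve is recorded. A refit without them is an easy check, though some movement is expected whenever four of 35 children are removed.

The results should be read by direction, size and interval width. Large, clinically plausible associations that persist after adjustment are good candidates for the larger study, while nonsignificant ones are not ruled out. The planned analysis suits that exploratory purpose.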